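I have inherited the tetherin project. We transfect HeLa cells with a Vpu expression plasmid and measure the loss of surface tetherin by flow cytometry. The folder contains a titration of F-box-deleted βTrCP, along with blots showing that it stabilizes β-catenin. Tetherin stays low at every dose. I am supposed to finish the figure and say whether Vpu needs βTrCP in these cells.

The control is β-catenin, a different substrate. This construct can protect one substrate yet miss another dependent target at every dose, so I cannot exclude βTrCP. I will knock out both paralogs and restore each separately, since Vpu relies mainly on βTrCP2. If the ligase is required, surface tetherin without Vpu divided by that with Vpu should approach one in the knockout and recover with add-back. I will compare wild-type Vpu with its βTrCP-binding serine mutant in every line, remembering that a lingering gap could reflect lost AP-1/AP-2 binding.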